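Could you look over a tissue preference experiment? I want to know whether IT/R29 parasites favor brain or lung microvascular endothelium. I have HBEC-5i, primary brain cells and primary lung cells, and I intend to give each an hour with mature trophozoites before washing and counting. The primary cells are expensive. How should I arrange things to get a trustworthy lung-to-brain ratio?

Put the parasites on as rings and leave them overnight. IT/R29 forms rosettes, and the one-hour assay leaves it near background on HBEC-5i, so your ratio could be mostly noise. Overnight coculture gives around eight times the binding there. Ring starts also bind primary lung cells and, more weakly, primary brain cells.

Use eight-well chamber slides above 70% confluence. Each well gets 500 µl of unpurified rings (5% parasitemia, 1% hematocrit) in supplemented DMEM-F12 with 10% fetal bovine serum, at 37°C in 5% CO₂. To wash, take off the chambers and support the slides face down on tube lids for 30 minutes in 10 ml of warm, bicarbonate-free RPMI (pH 7.2) in a 90-mm dish. Score ten fields, since binding is patchy.

The benefit varies between laboratories, so pilot both starts on HBEC-5i with identical medium and gravity washing, no agitation, and positive and negative controls. If rings bind clearly better, commit your primary cells to that protocol and calculate the ratio from background-subtracted counts.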